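Anyone assaying a chain-building enzyme would assume that longer products leave an anion-exchange column later. My reading says otherwise for short chains of alternating neutral and charged units. One addition advances elution and the next delays it, so extended chains can be mistaken for untouched starting material.

There's an echo in pharmacology. A lipid-tagged oligonucleotide runs with albumin-sized material in plasma, but can do so even when albumin is missing, perhaps on similarly sized proteins. Both times, a position gets treated as an identity although it has several possible occupants.

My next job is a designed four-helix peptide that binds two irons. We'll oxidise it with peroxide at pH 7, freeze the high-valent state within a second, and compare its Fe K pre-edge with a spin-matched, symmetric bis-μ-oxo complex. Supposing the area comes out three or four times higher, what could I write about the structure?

I'd be treating area as those workers treat elution position. An open core is my albumin, the occupant I'd think of first. The overlooked one is a closed core with both bridges pulled toward one iron, whose calculated area can be about quadruple the symmetric value. That's thin evidence from a natural enzyme, but enough to suspect I'd be claiming a terminal oxo prematurely.

I could write only that at least one iron is strongly distorted. There's no mixture I can necessarily separate here, so topology needs other measurements on the same state. I'll calculate symmetric closed, distorted closed and open models in this peptide, then test their Fe–Fe distances against EXAFS and their isomer shifts against Mössbauer spectra. Similar irons about 3.2 Å or more apart, subject to those calculations, would let me argue for an open core.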